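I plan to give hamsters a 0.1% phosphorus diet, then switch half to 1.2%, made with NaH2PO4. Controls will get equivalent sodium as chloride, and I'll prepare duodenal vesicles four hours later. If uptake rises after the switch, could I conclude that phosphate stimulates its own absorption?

**Best answer:** Most people would query the sodium, but you've matched that. Your controls still lack a whole ingredient, so any of its properties could masquerade as the one you care about. Gene editors meet this when protein loss overstates editing: merely targeting the DNA-nicking enzyme to a gene can lower its protein, for unknown reasons.

Your extra property is acidity, which could make phosphate look stimulatory. Rat intestinal uptake can rise on acidic high-phosphate food, but that hasn't been reproduced with pH-matched food. Labs disagree and acid isn't a proven cause, so check it in hamsters.

Dihydrogen phosphate acidifies food in a way that sodium chloride can't mimic. Add a blended diet, starting from 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Match its slurry pH to the base's, near 7.2, and balance cations across all three diets. A rise on both high-phosphate diets would support your conclusion. A rise on the acidic one alone would implicate the formulation.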